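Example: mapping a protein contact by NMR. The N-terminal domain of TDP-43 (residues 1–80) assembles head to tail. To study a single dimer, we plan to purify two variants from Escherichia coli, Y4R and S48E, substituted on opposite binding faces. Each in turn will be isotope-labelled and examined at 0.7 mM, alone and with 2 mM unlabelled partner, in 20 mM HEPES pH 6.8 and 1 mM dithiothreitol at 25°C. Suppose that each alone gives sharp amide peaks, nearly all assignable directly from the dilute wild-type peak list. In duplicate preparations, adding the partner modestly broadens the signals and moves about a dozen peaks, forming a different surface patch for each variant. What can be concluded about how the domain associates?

Let's draw the domain with two faces, one carrying Y4 and the other S48. Each variant loses one face and keeps the other, so mixing should allow one contact while leaving both outer ends blocked.

First we should ask whether the substitutions misfold the domain, since we would then be mapping a distorted protein. A change that large would move many amide peaks or collapse their dispersion. Instead, nearly all match the dilute wild-type list, so the fold is preserved. Their sharpness at 0.7 mM also tells us that self-assembly is strongly suppressed.

Could 2 mM partner cause nonspecific sticking in this low-salt buffer, or simply raise viscosity? Viscosity may contribute a little broadening, but cannot explain a dozen localized shifts. General stickiness would tend to give diffuse changes, and extensive aggregation would erase signals. We see a distinct patch on each variant with modest broadening, as expected for a small, specific complex.

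We can conclude that the folded domain associates through two different, complementary surfaces, supporting an asymmetric head-to-tail contact. Labelled Y4R reports its intact S48-side face, and labelled S48E reports its intact Y4-side face. The mixture most likely forms the intended heterodimer, whereas wild type, with both faces available, can repeat the contact to build chains. Because shifts also report on neighbours of contacting residues, we have mapped the surfaces only approximately. Exact residue pairings would need intermolecular distance restraints, and affinity would need a titration.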